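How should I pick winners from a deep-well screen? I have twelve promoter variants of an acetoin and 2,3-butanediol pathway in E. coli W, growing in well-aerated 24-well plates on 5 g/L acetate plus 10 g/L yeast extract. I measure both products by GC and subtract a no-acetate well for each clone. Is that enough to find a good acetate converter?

Your blanks are right, but I would change the medium before ranking anything. Cells can thrive on that much extract while making hardly any diol from acetate. Your subtraction would show this, but it would leave you ranking noise.

Rescreen washed cells in buffered mineral medium containing trace metals, vitamins, 5 g/L acetate and about 0.9 g/L aspartate, added once. If possible, move the plasmids into an ldhA adhE deletion host, which helps even in aerated wells. Keep the paired blanks, sum both products, and rank by (test well − blank well) / acetate consumed.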